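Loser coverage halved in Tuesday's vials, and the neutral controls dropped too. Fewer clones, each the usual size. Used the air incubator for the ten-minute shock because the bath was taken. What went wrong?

The air incubator almost certainly gave too weak a heat shock. Air transfers heat far more slowly than water, so in ten minutes the food, and the larvae buried in it, probably never reached 37°C. That means less FLP and fewer recombination events. Your observations fit this well: clone number reflects induction, while size reflects what happens afterwards, and the drop in the neutral controls shows that it isn't specific to the losers. There's no reason to suspect the stocks or a change in competition.

Go back to the bath for the usual ten minutes at 37°C. Keep the water above the level of the food, push the plugs down so larvae can't climb out of the heat, and weight the vials so they don't float. If it's taken again, an insulated box of water adjusted to 37°C with a thermometer will hold its temperature well enough for ten minutes. Use several litres so the vials don't cool it.

Should you ever have to use the incubator, expect to need something like 30 to 60 minutes, and calibrate it first by counting neutral clones. Space the vials out, since a packed tray warms unevenly. For a quick confirmation of what happened, put a probe in the food of a spare vial and read it after ten minutes in each.

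Tuesday's discs are still of some use. You can compare losers with neutral controls shocked alongside them, particularly for clone size, but don't pool their coverage with the bath runs. Lower clone density can itself change how strongly losers are eliminated, so repeat anything important. I wouldn't shock any remaining larvae again, as that would give you clones of two different ages.

Clone numbers should return to normal on the next bath run. If they don't, check the bath's actual temperature and the larval age at shock, then make sure the parents still carry hsFLP.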